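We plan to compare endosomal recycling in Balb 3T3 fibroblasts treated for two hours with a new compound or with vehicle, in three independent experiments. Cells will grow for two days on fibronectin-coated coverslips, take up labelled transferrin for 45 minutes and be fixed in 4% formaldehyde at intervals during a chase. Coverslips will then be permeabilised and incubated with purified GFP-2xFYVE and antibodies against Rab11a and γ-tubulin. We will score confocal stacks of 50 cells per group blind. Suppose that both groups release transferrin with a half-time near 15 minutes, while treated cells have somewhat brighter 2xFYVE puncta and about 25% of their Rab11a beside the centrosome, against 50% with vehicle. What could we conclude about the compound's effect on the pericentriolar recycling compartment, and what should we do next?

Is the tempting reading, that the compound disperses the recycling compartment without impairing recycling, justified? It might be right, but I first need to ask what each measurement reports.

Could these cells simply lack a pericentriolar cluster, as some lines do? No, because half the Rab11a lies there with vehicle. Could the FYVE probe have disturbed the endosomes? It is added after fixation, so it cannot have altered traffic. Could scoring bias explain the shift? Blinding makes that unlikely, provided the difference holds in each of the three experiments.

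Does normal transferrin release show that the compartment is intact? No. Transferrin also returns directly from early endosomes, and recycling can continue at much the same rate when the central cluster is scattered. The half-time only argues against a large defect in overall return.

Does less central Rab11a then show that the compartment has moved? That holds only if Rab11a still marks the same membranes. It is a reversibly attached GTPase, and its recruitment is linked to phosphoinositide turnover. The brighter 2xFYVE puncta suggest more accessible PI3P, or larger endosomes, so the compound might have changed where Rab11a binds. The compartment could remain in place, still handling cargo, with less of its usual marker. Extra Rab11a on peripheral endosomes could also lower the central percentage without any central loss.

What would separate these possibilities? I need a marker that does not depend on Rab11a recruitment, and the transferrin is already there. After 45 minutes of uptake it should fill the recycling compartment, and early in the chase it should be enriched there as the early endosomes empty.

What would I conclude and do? That depends on whether any of these alternatives undermines the measurement itself, and none does. The cells have a central Rab11a pool with vehicle, its share halves with the compound, and both groups are stained alike and scored blind against an independent landmark. The probe only meets fixed cells. Nothing observed positively suggests that an unlabelled compartment stays behind, so that is a question about mechanism and no reason to hold back the finding.

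Provided the shift appears in all three experiments, I would conclude that the compound disperses pericentriolar Rab11a, the compartment's standard marker, without measurably changing bulk transferrin release. I would report the brighter 2xFYVE puncta as a lead, without claiming that extra PI3P causes the change.

Next I would run a dose-response and a washout with the same staining and scoring, to learn whether the effect is graded and reversible. The transferrin channel in the existing stacks can meanwhile show whether cargo follows Rab11a outward or takes another route. I am confident of the Rab11a dispersal, and much less sure how the compound brings it about.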